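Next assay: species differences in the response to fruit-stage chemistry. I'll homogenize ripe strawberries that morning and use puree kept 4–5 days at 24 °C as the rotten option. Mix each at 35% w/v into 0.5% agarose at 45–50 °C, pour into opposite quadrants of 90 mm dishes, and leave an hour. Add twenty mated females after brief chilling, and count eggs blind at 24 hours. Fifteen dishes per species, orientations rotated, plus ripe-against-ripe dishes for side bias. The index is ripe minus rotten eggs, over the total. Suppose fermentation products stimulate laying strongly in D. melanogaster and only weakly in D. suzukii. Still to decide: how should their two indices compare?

Your index turns negative when females favour the rotten side, so the main question is whether the plates preserve that choice. Puree in agarose does lose the skin and firmness that matter to D. suzukii on real fruit. That could change its behaviour in a field comparison, but you are asking about chemistry, and giving both options a similar texture is useful. To reverse the species ranking, the gel would have to make D. suzukii favour rotten puree more than D. melanogaster does, and there is little reason to expect that.

Some volatiles will escape during pouring or mix in the headspace, and solutes will diffuse across the borders. Over 24 hours, though, diffusion covers roughly a centimetre, so most of each quadrant keeps distinct contact cues. This should soften the contrast without erasing it.

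Expect D. melanogaster to have a clearly negative index and D. suzukii a higher one. Weak stimulation alone would put D. suzukii near zero or slightly below, and it would turn positive if it also favours ripe cues such as sugar or avoids rotten ones. Report total eggs alongside the index, and describe the difference as a response to fruit-stage chemistry.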